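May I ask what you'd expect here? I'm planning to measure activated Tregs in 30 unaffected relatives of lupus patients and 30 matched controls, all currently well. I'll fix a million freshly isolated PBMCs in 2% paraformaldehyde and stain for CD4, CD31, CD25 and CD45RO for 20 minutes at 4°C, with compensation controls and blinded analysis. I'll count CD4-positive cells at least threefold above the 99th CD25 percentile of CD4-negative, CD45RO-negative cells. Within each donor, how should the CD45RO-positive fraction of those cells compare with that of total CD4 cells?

The comparison depends on which CD4 cells pass a very high CD25 threshold. In adult blood, naive Tregs generally carry intermediate CD25 and lack CD45RO, whereas the brightest cells are predominantly effector Tregs expressing CD45RO. Total CD4 cells include a large naive population.

The threshold comes from a different mixture of cells, mainly B cells, NK cells and CD45RO-negative CD8 cells. Some B cells express CD25, so the 99th percentile can vary among donors, and that variation will not necessarily cancel when gate frequencies are compared between groups. Within a donor, however, it would have to lower the cutoff into the bulk of CD4 cells to erase the enrichment. Multiplying by three makes that unlikely, and a higher cutoff would mainly reduce the number of events.

Fixing before staining can weaken binding by some antibody clones, and a relative threshold would not fully correct this because background need not fall with the specific signal. Both populations share the same tube and CD45RO boundary, though, so moderate signal loss should preserve their order. Only a near loss of staining would defeat the comparison, and that would be apparent on the plots.

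Recently activated conventional T cells can also express CD25. These donors are well and their cells are unstimulated, so few should reach this brightness. Such cells are also mostly CD45RO-positive, so they would slightly reduce Treg purity without reversing the result.

The CD25-bright cells should therefore have a clearly higher CD45RO-positive fraction than total CD4 cells in essentially every donor, among relatives and controls alike. Rough expectations are 80–95% against 40–60%, depending on age. This reflects the normal phenotype of activated Tregs and would not by itself indicate anything related to lupus.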